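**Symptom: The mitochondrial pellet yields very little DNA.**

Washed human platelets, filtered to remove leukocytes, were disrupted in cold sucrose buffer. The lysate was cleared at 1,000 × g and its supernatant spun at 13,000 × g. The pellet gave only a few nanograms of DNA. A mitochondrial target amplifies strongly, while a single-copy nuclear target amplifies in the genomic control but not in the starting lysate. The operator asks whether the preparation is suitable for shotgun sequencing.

**Assessment:** The preparation is suitable. A pellet collected after one clearing spin can disappoint when the source is a nucleated tissue such as moth thorax. There, much nuclear DNA remains suspended at 1,000 × g, and a tuned intermediate spin is used to remove it before mitochondria are collected.

Platelets have no nuclei, and the filter removed the white cells that would otherwise supply nuclear DNA. The assay of the starting lysate agrees with this. An additional spin would have essentially no nuclear material to remove and would cost some mitochondria. A small DNA yield is normal, because the mitochondrial genome is tiny and nuclear DNA accounts for most of the mass in familiar extractions.

**Action:** Keep the two-spin procedure and use the DNA already extracted. Measure it with a fluorescent dye assay, since absorbance is unreliable at low concentrations. Choose a library kit rated for that input, include an extraction blank, and sequence as usual. If the amount falls below the kit's minimum, start with more platelets.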